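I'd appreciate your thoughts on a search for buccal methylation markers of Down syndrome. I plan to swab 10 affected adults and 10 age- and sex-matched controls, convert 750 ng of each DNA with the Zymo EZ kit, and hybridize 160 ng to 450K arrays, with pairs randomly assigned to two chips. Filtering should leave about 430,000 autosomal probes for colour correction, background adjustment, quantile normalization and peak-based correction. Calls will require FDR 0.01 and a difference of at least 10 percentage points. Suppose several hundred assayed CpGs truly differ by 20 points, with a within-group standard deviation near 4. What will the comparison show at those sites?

Nearly all of those sites should be called, with estimated differences close to 20 percentage points and in the correct direction.

With ten people per group and a standard deviation of 4, the standard error of the difference is about 1.8 points, giving a t statistic near 11 and a p value of roughly 10⁻⁹. With several hundred true positives among 430,000 probes, an FDR of 0.01 corresponds to a cutoff of roughly 10⁻⁵, which needs an observed difference of about 11 points. Most estimates will fall between 16 and 24, comfortably clearing both that and your 10-point rule.

A shift between chips could mislead you if diagnosis tracked chip, but assigning whole pairs puts equal numbers of cases and controls on each, so the shift cancels from the group difference. Any offset left after normalization, typically a few points at most, adds too little scatter to hide a 20-point effect. Expect a list of several hundred CpGs that clearly separates the two groups.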